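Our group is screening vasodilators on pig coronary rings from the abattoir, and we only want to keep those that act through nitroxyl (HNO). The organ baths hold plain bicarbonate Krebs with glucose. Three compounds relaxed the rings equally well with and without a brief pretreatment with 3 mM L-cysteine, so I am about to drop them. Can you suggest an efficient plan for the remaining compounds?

Add about 26 µM EDTA to your Krebs throughout, and retest those three before discarding them. Without a chelator, 3 mM cysteine given just minutes ahead can leave a known HNO donor almost unopposed in healthy rat mesenteric arteries. With EDTA, inhibition returns. Your negatives are therefore uninformative for now.

That evidence is limited to one donor and one rat vessel, so check your pig rings with the HNO donor Angeli's salt. Run it alongside the candidates, each with and without a five-minute cysteine pretreatment. Include it for every tissue group, because diseased vessels can show inhibition in a buffer where healthy ones do not.

Collect whole curves and score either a rightward displacement or a depressed maximum as inhibition. The fold shift is 10^(control pEC50 − cysteine pEC50).

When Angeli's salt is inhibited, keep the candidates that are inhibited too, treating HNO as supported but unproven. Unaffected candidates are then unlikely to act through extracellular HNO. When nothing is inhibited, fix the assay before rejecting anything.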